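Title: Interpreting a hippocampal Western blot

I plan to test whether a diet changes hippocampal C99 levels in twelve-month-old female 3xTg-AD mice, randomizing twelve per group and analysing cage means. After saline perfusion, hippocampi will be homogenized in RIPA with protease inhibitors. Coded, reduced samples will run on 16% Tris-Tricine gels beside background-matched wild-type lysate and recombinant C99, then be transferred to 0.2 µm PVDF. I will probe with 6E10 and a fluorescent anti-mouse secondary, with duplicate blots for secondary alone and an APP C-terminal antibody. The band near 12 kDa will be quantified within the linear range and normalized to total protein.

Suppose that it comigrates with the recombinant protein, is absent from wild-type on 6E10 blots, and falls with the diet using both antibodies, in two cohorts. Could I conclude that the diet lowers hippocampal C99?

The main question is what else could run near 12 kDa in this tissue. The 6E10 antibody recognizes the N-terminal region of human amyloid beta, which C99 also contains. Twelve-month-old female 3xTg-AD mice can accumulate amyloid beta, and an SDS-resistant trimer would run at roughly the same position. It would also be absent from wild-type, so comigration and that control alone would not identify our band. However, amyloid beta lacks the APP C-terminus. A matching band that falls with the C-terminal antibody cannot reasonably be explained by oligomers alone.

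Could that second antibody be reporting C83 or C89 instead? It does recognize them, but a 16% Tricine gel is suited to separating these fragments, and recombinant C99 marks the correct position. Neither shorter fragment carries the 6E10 epitope. Phosphorylated forms may crowd the bands, but the two antibodies have different cross-reactivities, and C99 is the straightforward explanation for their agreement.

We are also using an anti-mouse secondary on mouse tissue, so endogenous immunoglobulin deserves a thought. Perfusion removes most of it, reduced chains run near 25 and 50 kDa, and the secondary-only blot would expose stray fragments. As for recovery, RIPA extracts plaque material poorly, but C99 is a membrane protein that it generally solubilizes well. The 0.2 µm membrane suits small proteins, and total-protein normalization within the linear range avoids relying on a housekeeping protein that diet might alter. Finally, the diet could lower transgene expression or speed fragment clearance. Either would explain a fall in C99 without making it false, since our claim concerns only its level.

I am fairly confident that the conclusion would hold, because the remaining risk of misidentifying the band is small. We should go ahead as planned and, given those results, conclude that the diet lowers hippocampal C99, measured in RIPA extracts, in female 3xTg-AD mice of this age. Whether that reflects less APP, less cleavage or faster removal would remain an open question.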